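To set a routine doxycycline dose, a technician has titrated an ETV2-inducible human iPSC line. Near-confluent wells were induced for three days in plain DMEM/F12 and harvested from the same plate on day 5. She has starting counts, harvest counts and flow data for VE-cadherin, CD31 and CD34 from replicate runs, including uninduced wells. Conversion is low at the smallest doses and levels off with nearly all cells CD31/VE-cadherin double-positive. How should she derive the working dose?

Begin with what determines a well's score. Doxycycline drives expression of the factor, and the culture conditions affect how many expressing cells convert. A low score misleads when those conditions hold the factor back, as can happen with unpassaged SOX17 cultures or with ETV2 in LaSR basal. In such cases, base media and day 2 replating need comparing before the factor is judged.

Here, ETV2 was induced in plain DMEM/F12, where it converts dense cultures efficiently without passaging. The plateau confirms this for her line. Since only the dose differs among wells, the low scores can be read as too little induction, and an ordinary dose-response analysis applies.

1. Gate live single cells and set marker thresholds using the uninduced wells and staining controls. Apply the same gates at every dose.
2. Each recorded cell is a sample from its well, so estimate the converted fraction as p = double-positive events ÷ live single-cell events. Inspect each of the three markers separately too, because they can diverge.
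3. A harvest of H cells contains p × H converted cells. No cells were discarded in a split, so a well starting with N cells has a yield per starting cell of Y = (p × H) ÷ N.
4. Plot p and Y against dose, showing the mean and spread across independent runs. A rise in p with a fall in Y means that greater purity is coming with fewer usable cells.
5. Select the lowest dose at which p reliably sits on the plateau and Y remains close to its best value. If that dose borders the steep part of the curve, take the next one up to allow for routine variation.

She can adopt that dose with her present medium and handling. The usual checks of acetylated LDL uptake, tube formation and ICAM1 induction by TNF-α will establish whether the resulting cells behave as endothelium.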